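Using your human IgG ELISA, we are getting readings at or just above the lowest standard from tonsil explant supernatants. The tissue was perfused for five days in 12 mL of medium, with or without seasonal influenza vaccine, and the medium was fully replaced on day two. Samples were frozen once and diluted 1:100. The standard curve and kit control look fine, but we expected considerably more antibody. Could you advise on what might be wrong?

The likeliest cause is overdilution, since 12 mL is a large volume for explants and the day two change discarded the early IgG. Your curve and control suggest the assay is working.

1. Rerun samples neat and at 1:5, 1:20 and 1:100, with a medium blank and any saved day two medium. Agreement between corrected, in-range values supports overdilution.
2. If dilutions disagree, spike in IgG standard. Recovery outside roughly 80 to 120% suggests interference, so use the lowest dilution that passes.
3. If IgG really is low, check tissue viability and look for lymphocytes in the spent medium. If they are washing out, as happens with collagen sponge mounts, embed the pieces in 0.5% agarose instead. Then try more tissue or less medium.
4. Day five is also early for vaccine responses, so sample through days 7 to 14 if viability holds, using partial medium changes.

One freeze is unlikely to matter. For the vaccine comparison, use an influenza-specific ELISA, since total IgG may barely change.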